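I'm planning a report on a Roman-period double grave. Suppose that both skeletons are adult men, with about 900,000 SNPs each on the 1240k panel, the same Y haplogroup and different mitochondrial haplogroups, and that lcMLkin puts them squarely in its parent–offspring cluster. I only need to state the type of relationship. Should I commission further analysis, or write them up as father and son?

Best answer. Choosing between two relationships of the same degree from a cluster plot normally makes me cautious. Position on the plot is an estimate, and a wrong one can look convincing. Even with plentiful SNPs, lcMLkin can overstate the unshared fraction of the genome and present parent and child as siblings, for reasons that remain unclear.

That can mislead you when the other evidence allows both readings. Your men, however, carry different mitochondrial haplogroups. Full brothers would have inherited the same one from their mother, so two first-degree male relatives who differ there are father and son. The cluster agrees with what inheritance already requires.

Take your second option. Report father and son, citing the first-degree relatedness and the uniparental markers, without specifying which man was the father. No further analysis is needed for that statement.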